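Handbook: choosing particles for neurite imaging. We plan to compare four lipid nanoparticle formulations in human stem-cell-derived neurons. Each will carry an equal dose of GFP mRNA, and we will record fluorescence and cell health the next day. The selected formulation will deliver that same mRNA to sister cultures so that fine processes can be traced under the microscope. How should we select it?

1. Rank the formulations by brightness at identical imaging settings, because tracing thin neurites needs a strong signal.
2. Exclude any that visibly harm the cultures, since damaged processes will spoil the tracing.
3. Leave out any editing comparison. That is needed when GFP stands in for Cas9 mRNA and guide, because a brighter formulation can edit neurons less well. Here GFP mRNA is the final cargo, so the screen measures exactly what you need.
4. Use the brightest formulation that leaves the neurons healthy.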